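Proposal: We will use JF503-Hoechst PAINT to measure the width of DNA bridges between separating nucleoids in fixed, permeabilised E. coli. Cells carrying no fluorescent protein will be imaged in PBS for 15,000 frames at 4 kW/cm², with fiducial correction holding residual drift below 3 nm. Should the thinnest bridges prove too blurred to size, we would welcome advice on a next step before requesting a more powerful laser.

Review: Drift is the obvious suspect for blurred bridges, but a 3 nm residual would add very little to their width.

My concern is that the medium has been treated as settled because the method makes no chemical demands on it. Being sufficient for blinking does not make a solution the best for brightness. An emitter's output can change with the liquid around it, probably through local effects on the dye, and the direction has to be found by experiment.

For this probe, PBS is the dimmer option. Fewer photons scatter the localisations more widely, so thin bridges will look too thick, and you could buy a laser to recover signal that a buffer change would supply.

Although JF503-Hoechst works without a switching buffer, its precision improves from about 18 nm in PBS to about 12 nm in Tris with cysteamine (MEA), equivalent to roughly twice the signal. Thiols are known for driving dyes dark, but binding times here remain similar, so that is no ground for avoiding one.

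Please specify freshly made 100 mM Tris, 100 mM MEA and 10 mM NaCl, brought to pH 8.0 once the MEA is in. No oxygen scavenger is required. Attribute any benefit to the recipe, as MEA alone has not been shown to cause it. Confirm the gain on the same cells at unchanged settings, with three washes between buffers, comparing photons and precision before merging localisations. Then remeasure the bridges.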